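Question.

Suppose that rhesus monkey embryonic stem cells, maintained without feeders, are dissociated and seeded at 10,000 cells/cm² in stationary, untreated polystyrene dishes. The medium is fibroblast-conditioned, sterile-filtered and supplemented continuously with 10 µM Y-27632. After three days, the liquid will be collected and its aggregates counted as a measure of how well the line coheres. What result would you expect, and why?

Model answer. Stray fibroblasts might be expected to anchor the stem cells, but feeder-free stocks and filtered medium exclude them.

The assay assumes that a surface will stay nonadhesive and that a supplement will leave cohesion alone. Yet adhesion depends on the cells and the liquid as well as the dish, and inhibiting a regulator of contraction can change how cells grip their neighbours. Here the supplement blocks ROCK, which normally keeps myosin II active at junctions, and the conditioned medium probably carries attachment factors. Both could lower the aggregate count, making a normal line appear poorly cohesive.

In human ES cells, this combination gives attached, mostly separate cells that continue to self-renew. Why ROCK inhibition permits attachment is unresolved. The outcome also depends on the surroundings: with mTeSR the cells fail to attach to this plastic, and on Matrigel with conditioned medium they remain in colonies.

For rhesus cells, scattering is therefore a suspicion to test. Inspect the dish floor on days two and three, count attached as well as floating cells, and stain for Oct3/4 and E-cadherin. If the human behaviour carries over, there should be many Oct3/4-positive cells with few E-cadherin borders. In that event, assess aggregation without inhibitor in unconditioned medium, starting from the human recipe of about ten million cells per untreated 10 cm dish.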